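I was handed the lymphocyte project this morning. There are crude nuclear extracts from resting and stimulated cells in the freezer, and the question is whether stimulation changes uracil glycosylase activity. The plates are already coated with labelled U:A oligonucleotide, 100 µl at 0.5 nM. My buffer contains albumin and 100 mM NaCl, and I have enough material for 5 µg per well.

A rushed plate could have me calling both extracts inactive while my purified standards looked perfect. Other nuclear proteins probably cover this tiny amount of DNA, so cleavage starts weak and worsens past roughly 0.5 µg. That boundary is only a guide, but I would be at ten times it, and I cannot count on albumin or salt. I will put 1 µg/ml herring sperm DNA into every reaction, standards included, to draw those proteins away. Then I will check that halving the extract halves the calculated activity before comparing anything.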